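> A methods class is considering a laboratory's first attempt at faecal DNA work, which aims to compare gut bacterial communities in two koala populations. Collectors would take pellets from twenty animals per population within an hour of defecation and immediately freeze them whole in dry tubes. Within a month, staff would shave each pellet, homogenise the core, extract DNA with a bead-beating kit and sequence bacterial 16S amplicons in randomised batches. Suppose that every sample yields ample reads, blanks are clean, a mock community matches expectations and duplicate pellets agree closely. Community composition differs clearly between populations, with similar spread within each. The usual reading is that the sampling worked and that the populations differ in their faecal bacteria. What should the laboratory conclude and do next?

Suppose the two populations really carried the same faecal bacteria. What could still pull their samples apart so clearly? Soil and litter differ between sites, and a pellet picks up both. But these are collected within an hour and only their cores are used, so little of that should reach the extraction. Growth after defecation could also distort a community, although a short wait followed by immediate freezing leaves little opportunity, particularly inside a firm pellet. I see no sign that one population would be handled differently, and a month frozen without preservative is ordinary storage.

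A laboratory artefact would do it if each population had its own run or reagent lot. Randomised batches break that link, clean blanks argue against reagent contamination, and the mock community shows that the method recovers roughly what it is given. Patchiness between pellets is answered by the close duplicates. A statistical test can also mistake unequal variability for a shift in composition, but the spread is similar in the two groups, with twenty animals in each.

Diet deserves more thought, because I know koalas eat eucalyptus leaves, which are rich in phenolics and contain chloroplast DNA. Inhibitors could vary with the local trees, yet every sample amplifies well, and inhibition would more readily reduce yield than create a consistent community. Chloroplast sequences can amplify with 16S primers, but they identify themselves during ordinary taxonomic assignment and are routinely excluded from a bacterial table, so they call for no new experiment. If different leaves instead favour different gut bacteria, that is a cause of the reported difference and leaves it entirely valid.

None of these alternatives holds up well enough to change the plan. I am confident that the sampling worked and that these two populations differ in their faecal bacterial composition, though the comparison does not say whether diet, habitat or ancestry is responsible. The laboratory should keep its protocol, report the finding and go on to identify which bacterial groups account for it in the data already collected.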